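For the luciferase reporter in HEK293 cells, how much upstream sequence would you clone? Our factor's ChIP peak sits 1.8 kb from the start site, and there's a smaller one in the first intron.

I would clone about 2.5 kb upstream through roughly +100, stopping before the native ATG, into a promoterless vector such as pGL4.10. That covers the main peak with comfortable flanks.

Make a matching construct with the motif mutated, or the central 100 to 200 bp of the peak deleted if there is no clear motif. This is your best test of direct regulation.

Leave the intronic peak out initially. If the response is weak, or that peak carries H3K27ac, add about 500 bp around it downstream of the luciferase poly(A) signal. If the long promoter is troublesome, test each peak ahead of a minimal promoter in pGL4.23.

Check that HEK293 cells express your factor, and cotransfect it if not. Also confirm that it does not change your Renilla control.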